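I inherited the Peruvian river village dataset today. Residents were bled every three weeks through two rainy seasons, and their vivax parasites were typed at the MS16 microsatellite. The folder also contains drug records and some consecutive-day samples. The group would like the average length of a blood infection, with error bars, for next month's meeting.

My instinct is to treat the error as equally likely in either direction. But MS16 cannot separate persistence from a matching relapse, and the fit will tend to cut long infections up. Duration and time to relapse would both shrink, however narrow my error bars look.

I'll still fit infection histories by MCMC, with acquisition, Weibull duration, relapse, liver clearance and drug effects, taking the detection prior from the consecutive-day samples.

Most of my time must go into simulating these villages. I'll vary duration, shape, detectability and relapse rate, include means several times my fitted one, and refit under identical priors. If a long true mean returns my estimate, I cannot exclude it.

I'll also count positive runs, switch relapses off and discard every second visit. Isolated positives and a persistently short estimate would favor brevity, though missed detections shorten runs too.

Unless long means are recovered, my slide will read, "This is a probable lower bound on detectable duration. The mean may lie well above the interval, and relapses are probably overcounted."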